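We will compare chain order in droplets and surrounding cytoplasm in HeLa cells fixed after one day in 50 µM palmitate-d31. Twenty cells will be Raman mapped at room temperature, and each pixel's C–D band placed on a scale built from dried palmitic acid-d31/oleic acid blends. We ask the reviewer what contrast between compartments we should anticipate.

This comparison needs one artificial scale to represent two different environments. When a scale cannot imitate one of them, its error is unequal between the two and does not cancel in the difference.

The droplets will be the more ordered compartment, and the proposed blends do not reproduce their band, probably because mixing is incomplete. Fits drawn toward the fluid blends would make droplets seem more like cytoplasm than they are.

I recommend building the scale from DPPC-d62 and DOPC, which accommodate both compartments almost entirely. Dry chloroform mixtures on calcium fluoride at DOPC/DPPC-d62 ratios from 0 to 8, at intervals of 0.5, and verify that each spot is uniform. The authors can then anticipate cytoplasm usually around 2–4 and droplets near 0. Droplets peaking below pure DPPC-d62 should be declared out of range, since even this fit probably overstates their disorder.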